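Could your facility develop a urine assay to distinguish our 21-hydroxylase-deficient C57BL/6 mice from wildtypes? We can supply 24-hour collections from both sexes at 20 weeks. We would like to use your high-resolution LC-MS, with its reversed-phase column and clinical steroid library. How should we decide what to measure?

Our library describes one species, and your samples come from another. Where breakdown routes differ, abundant products can go unnamed, and software that reports only matches discards them. Mice add hydroxyls to surplus progesterone beyond those predicted from people, so a library search could understate the difference between your genotypes.

By GC-MS, the marker that works in both sexes is a trihydroxylated tetrahydroprogesterone, with the additions provisionally at 6, 11 and 16. Tetrahydrocorticosterone separates only females, being undetectable even in normal males. Neither finding is assured on our instrument.

Please send known mutants and wildtypes first. We will hydrolyse conjugates, acquire full scans and compare within each sex, looking for a mutant-enriched C21H34O5 compound of nominal neutral mass 366. Even exact mass cannot distinguish it from tetrahydrocortisol, so we will compare retention and fragmentation with that standard, then test the candidate in independent mice against plasma progesterone.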